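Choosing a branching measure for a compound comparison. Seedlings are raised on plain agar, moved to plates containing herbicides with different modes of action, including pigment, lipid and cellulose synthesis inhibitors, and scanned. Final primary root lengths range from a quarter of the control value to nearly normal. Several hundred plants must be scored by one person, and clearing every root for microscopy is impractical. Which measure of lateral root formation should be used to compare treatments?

Use the number of emerged laterals per seedling at a fixed time after transfer, split between old and new root, with primary root length reported beside it. Avoid laterals per centimetre of whole primary as the main measure, because a root a quarter as long with half as many laterals would appear twice as branched.

1. Transfer uniform seedlings at four or five days, before laterals emerge, and mark each tip on the plate. Include matched solvent controls in every run.
2. Scan everything at 600 to 1200 dpi after the same interval, usually five to seven days, before controls reach the bottom. Add a scan at day three or four to score early responses to pigment inhibitors.
3. Count laterals separately above and below the mark, and compare each zone with the same zone in controls before summing. In Arabidopsis, phytoene desaturase inhibitors such as fluridone can increase laterals above the mark, apparently through a temporary rise in auxin, while reducing them below, so the total can hide both effects.
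4. Trace primary growth beyond the mark in Fiji. Score coded images with a fixed threshold, such as 0.5 mm, so swellings caused by cellulose inhibitors are less easily mistaken for laterals.
5. Analyse counts with a negative binomial mixed model that accounts for plate and run, or simply compare plate means with run as a block.

Counts still fall when a plant is generally sick, so plot lateral number against new primary growth. To claim that a compound affects branching specifically, use several doses and compare herbicides at similar growth inhibition. Note bleaching too, since loss of photosynthesis can itself reduce branching.

Density within the branching zone, from the root base to the youngest emerged lateral, is a useful secondary measure when spacing is the question and growth is fairly normal. It becomes unreliable with very few laterals, and shorter cells can raise it without any extra initiation. Check counts above the mark before dismissing a rise as a length artefact. Total lateral length is better for questions about outgrowth, but takes much longer to trace.

Scans cannot distinguish failed initiation from arrested primordia. If that matters, clear about ten roots each from the control and the two or three most interesting treatments.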